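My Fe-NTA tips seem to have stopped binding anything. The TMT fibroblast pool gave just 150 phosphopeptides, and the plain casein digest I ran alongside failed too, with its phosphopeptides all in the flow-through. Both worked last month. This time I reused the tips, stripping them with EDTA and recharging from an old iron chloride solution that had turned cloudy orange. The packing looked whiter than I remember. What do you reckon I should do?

The old iron chloride is almost certainly the culprit. Cloudy orange means the iron has hydrolyzed and precipitated, leaving little to recharge the NTA. That fits both the white packing and the failed casein.

Make fresh 100 mM FeCl3 in 10 mM HCl, which should be clear yellow. Use new tips if you can, since the old ones may hold precipitate. Otherwise, strip with 50 mM EDTA at pH 8 and wash thoroughly with water, because leftover EDTA would also prevent charging. Rinse with 0.1% TFA, pass the iron through slowly two or three times, wash out the excess, and equilibrate in 80% acetonitrile with 0.1% TFA.

Test with casein before risking more sample, ideally on a recharged tip and a new one side by side. If only the new one works, discard the old tips. If both fail, remake the loading buffer and check that the digest is desalted and acidic, around pH 2.

Keep the fibroblast flow-through and washes, as your labeled phosphopeptides are probably still in them. Dry them down, desalt in case any EDTA carried over, and re-enrich once the casein binds. From now on, make the iron solution on the day and keep the solid tightly sealed.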